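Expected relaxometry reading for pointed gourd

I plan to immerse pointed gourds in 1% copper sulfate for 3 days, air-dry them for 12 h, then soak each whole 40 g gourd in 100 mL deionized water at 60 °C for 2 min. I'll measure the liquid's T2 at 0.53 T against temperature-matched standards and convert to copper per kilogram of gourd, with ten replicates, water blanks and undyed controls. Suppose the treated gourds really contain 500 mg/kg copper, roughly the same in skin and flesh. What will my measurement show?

You will read far below 500 mg/kg, probably a few tens of mg/kg at most, as a rough estimate. Each gourd holds 20 mg of copper, but T2 responds only to what reaches the water. In two minutes, dissolved copper diffuses roughly 0.3 mm, whereas the gourd is about 3 cm thick. That exposes only several percent of its copper to extraction, and the waxy skin and binding to tissue will hold back more. The wash may have a modestly shorter T2 than the controls, but replicates and standards cannot correct for copper left inside. To measure the total, acid-digest homogenized gourd and use standards made in the same matrix.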